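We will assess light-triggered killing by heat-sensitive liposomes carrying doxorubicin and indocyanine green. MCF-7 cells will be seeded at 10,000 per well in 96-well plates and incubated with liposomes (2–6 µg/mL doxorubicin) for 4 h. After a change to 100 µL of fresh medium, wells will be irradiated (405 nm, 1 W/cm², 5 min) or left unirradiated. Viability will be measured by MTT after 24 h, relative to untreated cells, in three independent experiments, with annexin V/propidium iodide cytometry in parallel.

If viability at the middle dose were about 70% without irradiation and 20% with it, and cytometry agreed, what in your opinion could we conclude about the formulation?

Let's start with what absorbs the light. Indocyanine green absorbs strongly near 800 nm and only weakly at 405 nm. After the medium change we have only the dye associated with cells, so we should expect little heating from it.

Now we work out the dose: 1 W/cm² for 300 seconds is 300 J/cm² of violet light. That excites cellular flavins and porphyrins, plus riboflavin in the medium, generating reactive oxygen species. Doxorubicin also absorbs there and can act as a photosensitizer. To take us from 70% to 20%, these routes must kill about 70% of the remaining cells, which is quite plausible when tens of J/cm² can already injure cultured cells. Cytometry would confirm death without identifying its cause.

So we could conclude that liposomes plus this light kill more cells than liposomes alone, but we could not credit triggered release. Direct phototoxicity, possibly boosted by doxorubicin, is the likelier explanation. We should test light alone, then free doxorubicin, dye-free drug liposomes and dye-only liposomes, each with and without light. To test the intended mechanism, we should switch to about 808 nm with those controls, measuring temperature and doxorubicin release.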